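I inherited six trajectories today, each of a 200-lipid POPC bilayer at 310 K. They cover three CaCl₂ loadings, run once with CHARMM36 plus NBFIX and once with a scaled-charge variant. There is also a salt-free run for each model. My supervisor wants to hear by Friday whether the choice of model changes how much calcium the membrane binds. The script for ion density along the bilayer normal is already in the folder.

NBFIX is the detail that matters here, because it weakens short-range calcium–oxygen contact. An ion can keep its water shell and still sit among the headgroups, so that script could draw similar curves for models that bind very different amounts. I need to count direct contacts.

I'll select every phosphate and ester carbonyl oxygen and count, frame by frame, the calcium ions within 0.325 nm of any of them, using periodic distances. An ion bridging several lipids counts once. That cutoff should match the first minimum of each model's calcium–oxygen radial distribution function. The mean count gets divided by all 200 lipids.

Equal loadings won't leave equal amounts in solution, so I'll plot my six points against bulk concentration, which is 55.5 M times the calcium-to-water ratio farthest from the bilayer.

On POPC I expect far fewer bound ions with NBFIX. Before Friday I'll verify that ions repeatedly attach and leave, and compare the headgroup α and β order parameter shifts from the salt-free runs with NMR at matching concentration.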